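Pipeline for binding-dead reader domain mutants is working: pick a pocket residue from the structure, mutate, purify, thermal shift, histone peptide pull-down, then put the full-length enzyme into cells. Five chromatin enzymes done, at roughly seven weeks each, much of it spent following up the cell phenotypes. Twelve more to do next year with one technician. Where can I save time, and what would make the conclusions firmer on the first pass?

I'd save the most time by batching the biochemistry and capping the cell follow-up. Twelve enzymes at seven weeks each is 84 weeks, so run three overlapping batches of four, purifying one batch while the previous one is in selection.

To save time:

- Order all the constructs now, including two different pocket mutants per reader, so one unfolded protein doesn't restart the clock.
- Purify isolated domains in parallel from 50 mL cultures and run their thermal shifts on one plate.
- Fix one cell panel in advance: expression, localisation, chromatin association by salt extraction, and one functional readout. Allow three weeks once the lines exist, and save deeper work for the best two or three enzymes.

To firm up the conclusions:

- Replace pull-downs with fluorescence polarisation, using about 10 to 20 nM labelled peptide and an unmodified control. A blank pull-down can hide substantial residual binding. Very weak readers may need NMR instead.
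- Set pass criteria before cell work, such as at least tenfold weaker binding and a melting temperature within about 3 °C of wild type.
- Take both mutants into cells, since a shared phenotype is much harder to blame on a side effect of one substitution.
- Check full-length catalytic activity on a substrate lacking the recognised mark, because some readers also regulate the active site.
- Express near endogenous levels in knockout pools, alongside wild type, empty vector and a catalytically dead control, using three independent transductions. For essential enzymes, use a degron or inducible knockdown.

Before starting, look back at your five finished enzymes and ask which follow-up experiments actually changed a conclusion. Those belong in the fixed panel, and the rest can usually go. Carry one finished wild-type and mutant pair through every batch as a reference.

If bulk chromatin association looks unchanged, try CUT&RUN before calling a mutant negative, as losing a reader can redistribute an enzyme without releasing it.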